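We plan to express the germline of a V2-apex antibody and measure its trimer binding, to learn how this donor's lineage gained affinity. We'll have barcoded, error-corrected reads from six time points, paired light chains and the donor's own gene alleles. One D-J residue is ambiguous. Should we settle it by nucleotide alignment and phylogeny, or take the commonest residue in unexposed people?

Mistaking an inherited variant for a mutation would be the usual fear, but having the donor's alleles takes care of that.

An uncertain junction does cause trouble when the product of one chance event is made to represent many others. In a screen for priming immunogens, the donor's ancestor may misrepresent the junctions that recipients make, and perhaps make weak candidates look adequate. That is when population frequency should decide.

Your question, though, concerns the single event itself. The founding cell had one particular residue, and it remains the right one even if hardly anyone else makes it. Use alignment and phylogeny. Align the nucleotide reads to the donor's alleles, build the tree from all six time points, and express the inferred common ancestor with its light chain.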